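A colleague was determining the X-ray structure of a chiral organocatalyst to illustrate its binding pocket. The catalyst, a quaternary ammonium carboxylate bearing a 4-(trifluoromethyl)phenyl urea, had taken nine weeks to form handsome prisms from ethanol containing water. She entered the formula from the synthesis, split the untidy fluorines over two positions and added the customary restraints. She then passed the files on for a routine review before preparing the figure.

Nine weeks in wet ethanol stands out, given a basic salt whose CF₃ lies para to NH. Such a group can hydrolyse to COOH during crystal growth. Her refinement never tested this, because restrained partial fluorines can spread themselves over two oxygen sites and look acceptable. Handsome prisms prove nothing about composition.

She should remove both sets of fluorines with their restraints and calculate a fresh difference map after refinement. Carboxyl appears as two maxima subtending roughly 123° at a planar carbon, usually close to the ring plane. Trifluoromethyl gives three maxima at roughly 106°, or a continuous band.

She should also compare the mother liquor and separately washed prisms with the original catalyst by high-resolution negative electrospray mass spectrometry. An anion lighter by 23.998 Da supports hydrolysis, as does loss of the fluorine NMR signal near −60 ppm.

Evidence for this conversion is limited, and her disorder model may stand if the checks support fluorine. If they show carboxyl, the formula, protonation and compound name all need revisiting, and stored catalyst solutions should be checked before further use.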